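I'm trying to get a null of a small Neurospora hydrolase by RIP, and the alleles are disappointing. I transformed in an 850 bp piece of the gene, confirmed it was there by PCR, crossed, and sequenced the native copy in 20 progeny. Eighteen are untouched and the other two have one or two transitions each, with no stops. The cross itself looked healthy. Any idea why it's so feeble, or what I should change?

Most likely your short, unlinked duplication is just a weak RIP substrate. Also, half the progeny inherit the untransformed parent's allele, so you've tested only about ten. A heterokaryotic transformant, which PCR won't reveal, or early spores would lower the yield further.

1. Try the existing cross first, collecting spores shot four to five weeks after fertilization on a fresh lid, since late spores carry more RIP.
2. Score the transgene in progeny. Well under 50% suggests a heterokaryon, so recross a transgene-positive offspring, ideally one already mutated.
3. If alleles stay weak, duplicate 1.5 to 2 kb, avoiding neighboring genes and covering early glutamine and tryptophan codons, which RIP turns into stops. Build it in a RIP-proficient background such as Oak Ridge, since a wild isolate like Mauriceville can be largely deficient even with a proficient partner.

If any null will do, check the FGSC knockout collection or replace the gene with hph in a mus-51 strain.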